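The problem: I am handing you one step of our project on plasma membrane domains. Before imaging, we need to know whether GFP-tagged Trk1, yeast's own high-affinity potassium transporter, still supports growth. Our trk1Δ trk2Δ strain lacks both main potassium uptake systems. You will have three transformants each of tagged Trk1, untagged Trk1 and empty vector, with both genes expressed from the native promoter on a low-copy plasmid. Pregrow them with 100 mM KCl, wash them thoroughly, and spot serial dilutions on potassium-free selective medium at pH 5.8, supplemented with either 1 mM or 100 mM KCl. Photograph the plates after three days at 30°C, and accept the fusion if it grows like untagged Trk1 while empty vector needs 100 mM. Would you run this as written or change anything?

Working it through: Let me see whether anything other than Trk1 activity could make these spots look alike or different. The cells come from 100 mM KCl, so they carry potassium with them. Washing removes the external part, while internal stores might support a few divisions. That could give a haze in the densest spots, but hardly colonies down a dilution series, and the empty vector cells get the same pregrowth.

The agar may also contribute potassium, so 1 mM is a nominal figure. If there were enough to bypass Trk1, though, the empty vector would grow and your acceptance rule would fail. The same control covers uptake through other routes. From what I know of this double mutant, 1 mM at pH 5.8 should be clearly restrictive, while native Trk1 should cope comfortably. The two plates also differ in chloride and osmotic strength, but the constructs are compared within each plate, and 100 mM KCl is mild for yeast.

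What does the tag bring with it? It could alter folding, abundance or delivery to the membrane, and any of those that compromises growth is something we want this test to catch. Overexpression might conceal a weak fusion, but the native promoter and low-copy plasmid limit that, and three transformants guard against an odd clone or a suppressor. General toxicity would show on the high-potassium plate.

The strongest remaining objection is that a partly active fusion, or a fraction that has lost its GFP, could supply enough potassium for normal growth. That is possible, and it would matter if we claimed normal transport kinetics or correct domain localisation from these plates. Your question at this step is only whether the tagged construct supports growth, and for that the comparison with untagged Trk1 is direct.

I am confident the design will give an interpretable answer, so I would run it as written and accept the fusion on your stated criterion.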